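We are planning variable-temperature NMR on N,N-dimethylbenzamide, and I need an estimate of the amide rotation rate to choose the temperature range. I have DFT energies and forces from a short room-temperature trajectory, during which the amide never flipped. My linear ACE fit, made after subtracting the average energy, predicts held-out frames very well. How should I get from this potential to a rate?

Refit with the one-body terms fixed to isolated-atom energies first. Your rate depends exponentially on an unsampled barrier, and mean-centering, which makes free atoms as stable as the molecule, can turn that barrier into a drop.

Compute each atom in its ground spin state with your DFT settings. Subtract their sum from every energy, then fit energies and forces without centering or an intercept, accepting slightly worse test errors. Evidence for this remedy is limited, so check the rotation against DFT and add barrier geometries if needed. Then obtain the free-energy barrier by umbrella sampling and apply transition-state theory.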